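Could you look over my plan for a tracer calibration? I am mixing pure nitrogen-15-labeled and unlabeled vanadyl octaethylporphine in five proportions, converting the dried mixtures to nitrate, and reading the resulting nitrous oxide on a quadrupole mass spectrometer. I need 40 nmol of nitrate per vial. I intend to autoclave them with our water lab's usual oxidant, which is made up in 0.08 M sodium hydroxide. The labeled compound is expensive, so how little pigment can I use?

The 0.08 M hydroxide is what catches my eye. If your oxidant is 0.05 M persulfate, its breakdown will consume about 0.1 M hydroxide, which is more than you supply. You could get little nitrate and conclude that the porphyrin needs irradiation or much larger aliquots.

Change the reagent first. Make 100 mL containing 2.0 g of sodium hydroxide and 1.35 g of recrystallized potassium persulfate. At this strength, 0.5 M base, your compound should oxidize essentially completely with no ultraviolet step. Neither the label nor the quadrupole changes that chemistry.

With four nitrogens per molecule, you need just 10 nmol of total pigment per vial. Evaporate it fully in combusted glass, add 1 mL of reagent, close tightly, and try 55 minutes at 120°C. Take solvent blanks through everything, since their nitrogen will dilute your label.

This recipe has had limited validation, and the role of the base is inferred, so rehearse with unlabeled material. Measure nitrate, subtract the blank, and divide by 40 nmol. If the result is close to one, go ahead with the mixtures.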